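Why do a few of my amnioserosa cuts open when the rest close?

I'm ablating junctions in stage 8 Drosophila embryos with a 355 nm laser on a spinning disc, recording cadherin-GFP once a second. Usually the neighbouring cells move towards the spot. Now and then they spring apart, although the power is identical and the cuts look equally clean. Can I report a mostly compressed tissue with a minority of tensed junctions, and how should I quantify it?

Not yet, because you may be hitting nuclei. Amnioserosa nuclei often extend past their own cell's apical outline and under junctions, and hitting one correlates with outward movement. That shot can look perfectly clean in cadherin. Describe your existing openings as unexplained and possibly artefactual, then repeat as follows.

1. Cross in histone-RFP. This is the essential change, and a membrane marker won't substitute because it doesn't show nuclear damage directly.
2. Use pilot cuts to see how far damage spreads, and make that your minimum clearance.
3. Immediately before each shot, collect a stack from the junctions through the nuclei. Pick a spot clear of every nucleus, including the neighbours'.
4. Reimage the nuclei afterwards, score hits blind to direction, and list those cuts separately.
5. Run particle image velocimetry on 3 µm projections from one second before and five seconds after the cut. Start with 3 µm interrogation and 6 µm search windows, and drop the smallest tenth of vectors.
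6. For vector v at position p and cut position c, compute cos θ = v·(c−p)/(|v||c−p|). Positive values are inward. Give speeds and the inward fraction for each embryo.
7. Confirm that uncut tissue barely moves and that a tissue known to be tensed recoils outward over that interval.
8. Deliberately place some cuts over nuclei, and tabulate direction against hits. Neither the mechanism nor the exact frequency of this effect is established, so your own check matters.

Local tension becomes a candidate only if openings persist with nuclei intact.

Be careful about compression too. Microtubules can disappear throughout ablated cells within a minute, so neighbours may be pushing into weakened cells, and a five-second measurement doesn't exclude leakage or wound contraction. Compare straight, curved and tricellular junctions, and look for bulging in live cross sections.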